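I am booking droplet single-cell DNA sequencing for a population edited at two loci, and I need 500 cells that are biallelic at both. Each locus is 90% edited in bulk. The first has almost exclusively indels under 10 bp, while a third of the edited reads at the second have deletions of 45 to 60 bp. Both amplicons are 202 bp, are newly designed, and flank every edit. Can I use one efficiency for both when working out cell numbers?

Use 90% for the first locus and 60% for the second. Flanking primers do not ensure that deletions above roughly 40 bp will be counted in a short single-cell amplicon. Yours reduce the second product to between 142 and 157 bp, and I would distrust recovery below about 170 bp.

1. Make the provisional budget from small indels only. Multiply bulk editing by one minus the long-deletion share, which gives 0.90 × 2/3 = 0.60. Software that drops missed alleles could display about 86%, but dropping them provides no additional usable cells.

2. Before the main booking, send portions of one harvest for bulk and single-cell sequencing. Overlay the indel-size distributions separately for each locus. These cutoffs rest on very little data, so remove the discount if the longer deletions come through.

3. In that pilot, measure the fraction of cells genotyped at both loci and the fraction of those called biallelic at both. Divide 500 by their product.

Treat heterozygous calls at the second locus cautiously, because an overlooked deletion also changes apparent zygosity.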